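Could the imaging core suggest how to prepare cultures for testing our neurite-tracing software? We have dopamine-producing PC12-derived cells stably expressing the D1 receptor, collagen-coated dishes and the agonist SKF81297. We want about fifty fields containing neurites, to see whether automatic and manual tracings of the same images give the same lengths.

You would be stimulating cells that make their own stimulus, which tends to raise a baseline and disguise a drug's contribution. Indeed, these cells form neurites unaided, probably through their dopamine. Anyone measuring an agonist's effect should grow them with an antagonist, wash it out and assay under reserpine.

Your comparison, though, is between two tracings of one image. A neurite has the same length in that image whatever made it grow, so spontaneous outgrowth cannot change your answer.

Use ordinary medium, plate sparsely on your collagen dishes and add 10 µM SKF81297. Image after 48–72 hours, include both short and long neurites, and trace each field both ways.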